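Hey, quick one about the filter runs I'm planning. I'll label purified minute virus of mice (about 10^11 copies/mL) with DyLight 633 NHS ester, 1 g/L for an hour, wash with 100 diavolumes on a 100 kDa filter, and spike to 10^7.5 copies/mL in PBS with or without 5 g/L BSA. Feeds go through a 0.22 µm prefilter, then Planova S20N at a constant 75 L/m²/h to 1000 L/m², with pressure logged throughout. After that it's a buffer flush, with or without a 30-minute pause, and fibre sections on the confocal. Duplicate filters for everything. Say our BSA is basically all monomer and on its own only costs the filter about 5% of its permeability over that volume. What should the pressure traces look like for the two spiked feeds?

My first question is whether the retained virus could block enough pores to raise the pressure. At 10^7.5 copies/mL, 1000 L/m² delivers about 3 × 10^13 particles per square metre. With capsids roughly 25 nm across, that covers only about 1.5% of the nominal area, and capture is spread through a depth of interconnected pores. Empty capsids would escape the copy count, but I'd need roughly tenfold more material or beyond before expecting appreciable resistance.

I also wonder about aggregates or free dye from labelling. However, the stock is purified, extensively washed, diluted about 3,000-fold and prefiltered, so very little should reach the fibres. That also leaves too little reactive dye to change 5 g/L of BSA meaningfully.

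I therefore expect an essentially flat trace for virus in PBS once flow settles. With BSA, I expect a similar starting pressure, perhaps a couple of percent higher from viscosity, followed by a gentle rise of about 5% by 1000 L/m², since pressure at constant flux varies inversely with permeability. Both should closely match their unspiked equivalents. Pressure will fall during the pause and return to about its previous flush value on restart, even if the confocal shows that virus has moved deeper.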